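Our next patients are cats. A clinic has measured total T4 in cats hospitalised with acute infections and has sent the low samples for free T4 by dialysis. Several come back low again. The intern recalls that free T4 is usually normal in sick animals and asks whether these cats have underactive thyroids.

We can't conclude that, because illness itself can lower both measurements. And notice whom "usually" counts: animals with normal total T4, who improve the average. In sick euthyroid dogs with low total T4, expect normal free T4 in anything from two fifths to almost all. That evidence is mixed, the spread is unexplained, and assay conditions can matter enormously. Don't assume those numbers fit cats. Ask your laboratory about sick euthyroid cats with low total T4, then retest after recovery. For dogs, we wait two to four weeks after discharge, so check the feline timing too.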